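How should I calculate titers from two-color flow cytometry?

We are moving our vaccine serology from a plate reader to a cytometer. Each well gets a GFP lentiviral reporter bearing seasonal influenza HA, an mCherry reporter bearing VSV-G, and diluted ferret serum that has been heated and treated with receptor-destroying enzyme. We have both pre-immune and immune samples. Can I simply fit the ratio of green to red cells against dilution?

**Best answer:** Only if serum leaves red unchanged. Ferret sera, even treated like yours, can neutralize VSV-G whatever the readout. Losing half the red cells doubles your ratio and hides neutralization. Start with an mCherry reporter bearing RdPro, derived from RD114, and verify it, since supporting data are few. Across all dilutions of several paired sera, calculate 100 × (red fraction − background) / (no-serum red fraction − background). Require about 100%, within no-serum variation and without a trend. If inhibited VSV-G is your only option, normalize green to no-serum wells and check specificity against pre-immune samples.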